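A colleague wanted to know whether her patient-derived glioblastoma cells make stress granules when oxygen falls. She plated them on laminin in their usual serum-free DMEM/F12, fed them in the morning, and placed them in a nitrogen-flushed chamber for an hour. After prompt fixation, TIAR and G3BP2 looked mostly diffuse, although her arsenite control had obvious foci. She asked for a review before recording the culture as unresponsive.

That conclusion is premature, because DMEM/F12 contains about 0.5 mM sodium pyruvate, which can prevent hypoxic granules. Arsenite only validates her staining. She should rinse the cells into serum-free, pyruvate-free, high-glucose DMEM with glutamine about an hour beforehand, repeat the exposure, and fix at once. An hour of hypoxia may then produce granules in most cells. Because the supporting evidence is narrow, she should also run her usual medium and the new medium with 1 mM pyruvate restored, giving all three normoxic partners. Suppression by the add-back would implicate pyruvate.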